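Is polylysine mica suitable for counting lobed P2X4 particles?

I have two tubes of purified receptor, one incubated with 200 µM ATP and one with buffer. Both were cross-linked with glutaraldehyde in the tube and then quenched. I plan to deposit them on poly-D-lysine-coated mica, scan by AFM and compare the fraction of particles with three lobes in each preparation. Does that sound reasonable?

Polylysine holds receptors still, which sharpens images but can hinder a shape change that has to happen on the surface. That matters when you add ATP to adsorbed protein, where weak attachment is preferable. Your receptors met ATP in solution and were fixed before touching mica, so there is no response left for the coating to slow.

Go ahead with poly-D-lysine. Deposit and scan both samples identically, score every well-separated particle by the same criteria without imposing symmetry, and report the lobed fraction of each fixed preparation.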